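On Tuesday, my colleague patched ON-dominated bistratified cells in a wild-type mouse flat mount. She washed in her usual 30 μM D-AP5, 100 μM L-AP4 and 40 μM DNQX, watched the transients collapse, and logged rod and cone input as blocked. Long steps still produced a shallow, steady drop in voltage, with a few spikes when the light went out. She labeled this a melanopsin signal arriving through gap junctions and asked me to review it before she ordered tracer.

The label is premature, because losing the transients does not establish blockade. Her trace fits surviving OFF input, probably through GluK1 kainate receptors that 40 μM DNQX incompletely blocks. She should repeat the long steps before and after adding 1 μM ACET, a GluK1 antagonist, with time-matched controls. If ACET largely removes the drop and offset spikes, OFF leakage is the likely source, whereas melanopsin's slow depolarization would survive. Reports from other labs are mixed, and population spiking can miss this leakage, so her own voltage recordings must decide.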